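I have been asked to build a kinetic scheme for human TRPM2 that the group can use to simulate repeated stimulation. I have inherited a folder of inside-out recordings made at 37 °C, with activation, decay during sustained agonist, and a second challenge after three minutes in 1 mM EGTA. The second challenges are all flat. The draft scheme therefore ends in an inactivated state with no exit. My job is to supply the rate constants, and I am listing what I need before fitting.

I should remeasure recovery in 10 mM CDTA before fixing any exit rate at zero. EGTA leaves about 1 nM free Ca²⁺, and the inactivated human channel seems to bind Ca²⁺ tightly enough to remain trapped there. With recovery rate ≈ k₀/(1 + [Ca²⁺]/K), a flat trace cannot distinguish a zero Ca²⁺-free rate, k₀, from a tiny inactivated-state dissociation constant, K.

My wash will be 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, titrated to pH 7.1 with NaOH. I must leave out Mg²⁺, which competes for the chelator, and ADP ribose, which stabilizes the trapped state. All bath solutions get 10 µM dioctanoyl-PIP₂ to maintain the lipid and 200 µM AMP to block TRPM4-like currents. The pipette gets 1 mM EGTA.

I will estimate free Ca²⁺ as the chelator's apparent dissociation constant times total contaminating Ca²⁺, divided by unbound chelator. Any substitute must also reach low picomolar, since the range between that and 1 nM is untested.

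I will inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺, then wash and probe with 1–2 s agonist pulses using fast exchange. Pulses must be few, because recovered channels inactivate unusually fast. I will sample from ten seconds to several minutes, fit normalized peaks against cumulative wash time excluding pulses, and report the time constant and plateau. I expect only part of the current back.

As a check, one patch gets EGTA and then CDTA for equal times. Recovery only after CDTA would support trapping. Zebrafish TRPM2, which recovers within seconds even in EGTA, is my positive control.

If current returns, the scheme needs a Ca²⁺-dependent exit, though a provisional one. Existing human evidence is qualitative, the picomolar figure comes from 25 °C constants, and CDTA might strip structural metals. I cannot assume recovery at cellular Ca²⁺ levels.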